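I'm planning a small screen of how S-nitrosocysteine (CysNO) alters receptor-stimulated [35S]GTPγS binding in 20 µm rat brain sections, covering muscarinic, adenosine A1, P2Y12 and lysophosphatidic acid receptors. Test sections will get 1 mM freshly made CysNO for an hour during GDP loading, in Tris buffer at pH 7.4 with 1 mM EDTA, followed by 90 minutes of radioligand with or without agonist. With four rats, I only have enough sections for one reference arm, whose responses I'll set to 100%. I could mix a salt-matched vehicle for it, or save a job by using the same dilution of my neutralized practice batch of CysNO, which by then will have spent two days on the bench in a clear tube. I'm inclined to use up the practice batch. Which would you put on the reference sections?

Whatever goes on the reference sections defines 100%, so anything it does to binding will be built into every result. The practice batch is tempting because spent donor is a familiar control, and it matches the salts and breakdown products. But I need to know whether it can stand in for untreated tissue.

Leftover CysNO is my first thought. It is unstable at neutral pH, especially with light and trace metals, so after two days I expect little to remain. The EDTA would slow its decay in the assay buffer, but that doesn't protect a separate stock on the bench. Incomplete decay is probably not the main problem.

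What has it become, though? I expect mostly cystine, nitrite and some nitrate. Nitrite should be fairly unreactive at pH 7.4. Cystine is harder to dismiss, because 1 mM CysNO could yield up to 0.5 mM, and it can form mixed disulfides with accessible protein thiols. Some may have precipitated in the stock, which would leave me unsure of the dose as well.

My signal depends on agonist binding, receptor coupling and nucleotide exchange on the G protein, all of which can be sensitive to cysteine modification. It cannot tell me whether a thiol was nitrosated or tied up in a disulfide. P2Y12 in particular is sensitive to thiol reagents. If both solutions suppressed a response, I would read that as no effect of CysNO, and if only the old one did, I would read it as enhancement. Subtracting basal binding wouldn't remove a change in coupling. I don't know that the aged batch is active, but with a single reference arm I could never find out.

Vehicle has its own limitation, since a difference from it would show what CysNO treatment does without proving S-nitrosation. That is still the question this screen asks, and spent donor can be a third arm when I follow up any hits. I'm confident the few minutes of mixing are worth it, so I'll use fresh salt-matched vehicle at the same pH.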